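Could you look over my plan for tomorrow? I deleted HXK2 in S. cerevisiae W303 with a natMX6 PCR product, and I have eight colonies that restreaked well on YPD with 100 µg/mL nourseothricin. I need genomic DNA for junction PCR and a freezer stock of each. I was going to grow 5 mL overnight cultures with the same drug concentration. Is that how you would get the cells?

Inoculate each clone into your selective broth and shake it overnight at 30 °C, just as you planned. Freeze part in 15% glycerol and pellet the rest for DNA.

I would switch to selective plates if these cells carried a SAT1-flipper with FLP under the Candida albicans MAL2 promoter. That cassette supports poor growth of S. cerevisiae in nourseothricin broth, probably because leaky FLP keeps removing it. Your marker is natMX6, which encodes no recombinase and stays put, so ordinary liquid selection is appropriate.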